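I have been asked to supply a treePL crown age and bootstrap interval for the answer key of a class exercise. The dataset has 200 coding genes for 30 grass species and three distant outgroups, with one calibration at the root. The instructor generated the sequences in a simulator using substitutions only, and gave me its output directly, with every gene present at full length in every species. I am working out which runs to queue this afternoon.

With real reads and one deep calibration, I would re-date under several alignments and completeness filters, because those choices can shift relative branch lengths in ways that bootstrapping misses. These sequences, however, came straight from a simulator without insertions or deletions. Nothing was assembled, the true alignment is already known, and every completeness threshold would keep the same species. There is no processing uncertainty for me to measure. I will use the supplied alignment, estimate branch lengths, cross-validate smoothing, date the bootstrap trees and put that age and interval in the key.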